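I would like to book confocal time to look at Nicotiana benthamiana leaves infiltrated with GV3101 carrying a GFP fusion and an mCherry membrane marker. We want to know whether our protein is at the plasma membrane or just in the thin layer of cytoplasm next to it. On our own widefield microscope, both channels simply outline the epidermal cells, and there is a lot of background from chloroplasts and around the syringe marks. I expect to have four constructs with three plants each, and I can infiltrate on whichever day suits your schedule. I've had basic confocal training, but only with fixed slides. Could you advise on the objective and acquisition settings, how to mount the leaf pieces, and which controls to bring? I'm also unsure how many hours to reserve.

Reserve four hours for the twelve plants, plus a two-hour assisted pilot the week before. Image two to three days after infiltration, so Monday suits a Wednesday or Thursday slot. Even confocal cannot reliably resolve the membrane from thin cytoplasm, so the controls matter most.

Bring free GFP with your membrane marker, a known plasma membrane GFP if available, each fluorophore alone for bleed-through, and an empty-vector leaf for autofluorescence. Infiltrate each strain at an OD600 of 0.1 to 0.3 to limit overexpression, and bring intact, watered plants.

Cut 5 mm pieces just before imaging, away from veins and syringe marks. Fill the air spaces with water by gentle syringe infiltration, which greatly improves the image. Mount in water with the underside facing a No. 1.5 coverslip, using double-sided tape as a spacer, and replace after about 20 minutes.

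Use a 40x or 63x water immersion objective, ideally NA 1.1 to 1.2. Scan sequentially by line, exciting GFP at 488 nm and collecting 500 to 530 nm, then mCherry at 561 nm and collecting 590 to 630 nm. These windows exclude most chlorophyll emission, which you can record at 680 to 750 nm. Start with one Airy unit, 80 to 100 nm pixels, twofold averaging and low laser power, avoiding saturation.

Image five to ten moderately expressing cells per plant, preferably beside nonexpressing neighbors so that each outline belongs to one cell. Membrane GFP should form a smooth line whose intensity profile peaks with mCherry. Cytoplasmic GFP varies in thickness, surrounds chloroplasts and the nucleus, and appears in moving strands, so include the nuclear plane and a short time series.

Bring 0.8 M mannitol for a 15 to 30 minute plasmolysis. Both compartments retract, but GFP in marker-labeled Hechtian strands supports membrane localization if your free GFP control looks different. If results remain ambiguous, follow up with an immunoblot of soluble and microsomal fractions, which also reveals cleaved GFP.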